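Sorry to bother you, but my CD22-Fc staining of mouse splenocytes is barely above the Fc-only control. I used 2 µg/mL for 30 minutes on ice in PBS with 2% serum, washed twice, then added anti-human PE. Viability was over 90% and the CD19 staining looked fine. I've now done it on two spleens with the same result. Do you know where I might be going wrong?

My best bet is that your CD22-Fc needs more avidity. CD22 binds its glycan ligands weakly, so the dimer can wash off before the secondary arrives. Precomplex it at 5 to 10 µg/mL with the anti-human PE for 30 minutes on ice, starting around 2:1 by antibody mass and titrating the ratio. Stain for an hour, wash quickly in cold buffer and acquire promptly. Treat the Fc control identically.

Also replace the serum with 0.5% BSA, because serum glycoproteins carry α2,6-linked sialic acid and compete for binding. Wash the cells into this buffer beforehand.

Check the construct too. Mouse CD22 prefers Neu5Gc, which suits normal mouse B cells, while human CD22 accepts both Neu5Gc and Neu5Ac. Either should work, provided your secondary recognizes its Fc.

Next time, compare sequential and precomplexed staining in both buffers, gating on CD19-positive cells. Include a sample treated with Arthrobacter sialidase for 30 minutes at 37 °C, which should remove specific binding. If everything stays flat, test the reagent on fetuin versus asialofetuin by ELISA and the cells with SNA lectin. Bright SNA staining with no fetuin binding would make me try a fresh lot of CD22-Fc.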